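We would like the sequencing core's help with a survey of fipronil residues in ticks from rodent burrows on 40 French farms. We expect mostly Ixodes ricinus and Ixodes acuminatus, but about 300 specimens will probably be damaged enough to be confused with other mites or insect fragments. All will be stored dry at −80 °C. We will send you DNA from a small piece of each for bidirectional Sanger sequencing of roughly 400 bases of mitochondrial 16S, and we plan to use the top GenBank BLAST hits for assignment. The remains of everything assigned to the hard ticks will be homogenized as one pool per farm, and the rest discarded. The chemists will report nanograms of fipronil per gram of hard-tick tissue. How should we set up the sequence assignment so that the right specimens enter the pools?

What does the assignment actually have to decide? It only has to separate hard ticks from everything else. Confusing Ixodes acuminatus with a close relative, or matching a record labelled as the wrong Ixodes species, puts the specimen in the same pool and changes nothing.

Could a real hard tick have its top hit outside the family? I think that very unlikely with a clean read. Mitochondrial 16S is well represented for European Ixodidae, and 400 bases is ample at this level. Even an unrepresented species should match another hard tick.

Could a mite or insect match a tick because its own relatives are missing? Mite coverage is patchy, and BLAST ranks something first however poor the match. Such a hit should be distant or partial, though, whereas your expected ticks should match closely over nearly the whole read. That difference is visible in the ordinary output.

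Would damage or a blood meal mislead us? Physical damage does not change the sequence, and storage at −80 °C should preserve a short, multicopy target. Host DNA should compete poorly with arthropod-directed primers. However, more blood can mean less product, because haem inhibits PCR. Discarding failures would therefore risk losing engorged ticks, which weigh the most and may carry the most host-derived fipronil. A failed read is no evidence that a specimen is not a tick.

Does irreversible pooling justify trees or a second marker? These would chiefly sharpen species names, which your result per gram of hard-tick tissue does not use.

So how would I set it up? I would keep your plan: trim and assemble the two reads, search the unrestricted GenBank nucleotide collection, and pool specimens whose top hit is a close, nearly full-length match to any member of Ixodidae. Keep specimens with failed reads or poor matches frozen for one repeat from diluted DNA before discarding them. I expect almost every readable specimen to be sorted correctly, and I am highly confident of that at family level.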